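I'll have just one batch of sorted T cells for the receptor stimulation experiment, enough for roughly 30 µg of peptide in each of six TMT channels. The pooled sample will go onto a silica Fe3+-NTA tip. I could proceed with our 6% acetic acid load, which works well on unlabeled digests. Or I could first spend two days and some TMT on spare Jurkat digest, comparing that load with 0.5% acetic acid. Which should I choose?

The two days are worth it. Everything I know about our buffer comes from peptides without tags, and TMT phosphopeptides can slip through these tips, probably because the tag makes them bind less well. I might not even notice afterward. Whatever eluted could be nicely enriched, and six channels losing material together would give believable ratios.

I'll label half the Jurkat digest, mock-label half, and run equal amounts of both under each condition. The 0.5% tips need equilibrating in that same acid at pH 3.0. Then I'll re-enrich the flow-throughs and washes and see what proportion of the phosphopeptide signal got away. Counting identifications would mislead me, as tagging changes those anyway. Labeled standards spiked before versus after enrichment will account for material that never binds.

The gentler load is the first thing to try, but it has to earn its place. If 6% loses little, I'll keep it. If 0.5% holds on to more with acceptable specificity, the T cells get 0.5%, and I'll plan the sort around that recovery.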